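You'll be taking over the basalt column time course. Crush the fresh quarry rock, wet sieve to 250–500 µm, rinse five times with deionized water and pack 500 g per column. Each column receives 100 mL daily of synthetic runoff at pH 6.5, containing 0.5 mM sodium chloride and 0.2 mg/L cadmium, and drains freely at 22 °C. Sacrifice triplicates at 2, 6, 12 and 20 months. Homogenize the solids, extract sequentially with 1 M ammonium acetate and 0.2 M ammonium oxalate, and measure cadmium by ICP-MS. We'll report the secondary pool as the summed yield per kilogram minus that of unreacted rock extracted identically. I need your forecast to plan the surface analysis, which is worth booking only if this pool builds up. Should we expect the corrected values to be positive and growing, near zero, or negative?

The subtraction could mislead us because fresh and leached rock are different materials. Freshly crushed basalt has reactive surfaces and clinging fines, and oxalate attacks magnetite and some olivine or glass. Months of leaching may remove part of that material, so the unreacted reference could release more native metal than the column solids do. For a major element, that could push the corrected value below zero.

For cadmium, we need to compare that error with the supply. Each column receives 0.02 mg daily, or 0.04 mg per kilogram of rock. That makes about 2.4 mg/kg by two months and 24 mg/kg by twenty. Basalt typically contains only around 0.1 to 0.2 mg/kg in total, and only part is extractable. Even losing all of it would be offset by retaining about a tenth of the input at the first sampling, or 1% at the last.

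Could the cadmium simply pass through? Chloride at 0.5 mM complexes only a small fraction, and so little sodium competes weakly. Basalt dissolution tends to raise the pH above 6.5, favoring sorption, while weathering should add iron oxide surfaces. Released calcium and magnesium will compete, and channeling may bypass some grains, but these are more likely to reduce retention than abolish it. The coarse grains have limited area, so growth may slow as sites fill.

Would our extractions miss what is retained? Acetate recovers exchangeable and weakly sorbed cadmium, and oxalate releases that held by poorly crystalline oxides. Some could reprecipitate as an oxalate, but that is unlikely to erase the summed signal at these trace levels. Leftover feed cannot mimic accumulation either, since an assumed 0.1 L of pore water per kilogram adds only 0.02 mg/kg.

We should expect positive and growing values, probably reaching several mg/kg or more, and plan on booking the surface analysis. I am very confident of the sign and fairly confident of continued growth, though it may flatten late.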